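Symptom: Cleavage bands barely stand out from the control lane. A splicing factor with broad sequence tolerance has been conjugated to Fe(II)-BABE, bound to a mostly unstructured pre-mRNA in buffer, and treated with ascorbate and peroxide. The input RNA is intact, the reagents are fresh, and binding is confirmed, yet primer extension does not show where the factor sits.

Remedy: Bind in 9% splicing-competent nuclear extract with 1 mM ATP and 20 mM creatine phosphate, using 0.9 and 1.2 µM conjugate for 0.1 µM RNA. Naked transcripts expose many weak sites to cutting. Extract proteins probably mask these, which can more than repay the radicals lost to scavenging. Do not substitute reticulocyte lysate, whose catalase destroys peroxide. The evidence is limited, so vary the dose with and without extract, and choose the best repeatable band ratios over mock-conjugated cysteine-free protein in the same mixture.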